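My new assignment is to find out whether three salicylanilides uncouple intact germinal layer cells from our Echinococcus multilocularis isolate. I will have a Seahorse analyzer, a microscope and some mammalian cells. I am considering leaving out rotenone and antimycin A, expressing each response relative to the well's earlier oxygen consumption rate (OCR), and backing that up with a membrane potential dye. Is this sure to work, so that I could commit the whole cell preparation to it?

No. It is a workable fallback, but I have to show that it suits my cells. The attraction is that rotenone plus antimycin A can leave OCR unchanged in respiring larval cells, so the usual subtraction makes real respiration disappear. That is thinly documented, only in strain H95, and nobody knows the cause. My isolate may respond normally, and the fallback would cost me absolute mitochondrial rates.

I will therefore start with the inhibitors. FCCP-stimulated wells will get vehicle, the usual dose or ten times as much, with an hour of recording. Cell-free wells and mammalian cells will receive the same stocks. If both cell types ignore them, I replace the stocks and inspect the injection. If my cells settle at a clearly lower plateau that uncoupler cannot raise, I subtract using that dose and time.

If only the mammalian cells respond, I load about 100 µg protein per well in Seahorse DMEM with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. After 1.5 µM oligomycin, separate wells get a salicylanilide, 0.5 µM FCCP or matched DMSO. I calculate (OCR after − OCR before) / OCR before, checking that the denominator is well above cell-free background. It still includes any non-mitochondrial consumption. Each compound needs its own titration, with 0.05–1.6 µM for FCCP, since similar peaks can conceal different potencies.

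For confirmation, I treat for one hour with 10 µM compound or FCCP, or matched DMSO, and also with the concentration used for OCR. Then comes 0.1 µM TMRE for 30 minutes, with both incubations at 37 °C under nitrogen. I wash three times, image, and divide each aggregate's integrated fluorescence by its area. Higher OCR with dimmer staining indicates uncoupling.

I will run the small inhibitor check first and commit the remaining cells only after reading it.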